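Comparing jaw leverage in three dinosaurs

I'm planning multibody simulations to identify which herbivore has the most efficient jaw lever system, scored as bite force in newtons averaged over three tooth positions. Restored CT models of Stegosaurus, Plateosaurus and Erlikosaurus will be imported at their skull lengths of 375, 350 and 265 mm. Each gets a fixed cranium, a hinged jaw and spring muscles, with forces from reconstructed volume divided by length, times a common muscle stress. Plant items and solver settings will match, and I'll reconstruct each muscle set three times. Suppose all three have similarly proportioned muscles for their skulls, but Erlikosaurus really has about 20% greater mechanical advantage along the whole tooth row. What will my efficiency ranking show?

Your ranking will put Stegosaurus first, Plateosaurus second and Erlikosaurus last, even though Erlikosaurus has the best leverage. Bite force in newtons combines leverage with muscle size, and here size wins.

Muscle volume divided by length gives a cross-sectional area. With similarly proportioned muscles and a common stress, input force therefore scales with the square of skull length. Setting Stegosaurus to 1, Plateosaurus has roughly (350/375)², or 0.87, and Erlikosaurus roughly (265/375)², or 0.50. Bite force is input force multiplied by mechanical advantage, so the extra 20% lifts Erlikosaurus only to about 0.60. If the other two have similar leverage, your scores will be approximately 1.00, 0.87 and 0.60. Erlikosaurus would need about twice the mechanical advantage of Stegosaurus merely to tie.

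Matching the plant items and solver settings leaves this size effect intact. So does averaging over tooth positions, and all three muscle reconstructions will reproduce it.

To rank the lever systems, divide each bite force by the total muscle force applied in that model, then average that ratio over the three positions. Alternatively, give all three models the same total input force. Erlikosaurus should then come first by about 20%. Keep the values in newtons as a separate result, because they tell you how hard each animal could bite.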